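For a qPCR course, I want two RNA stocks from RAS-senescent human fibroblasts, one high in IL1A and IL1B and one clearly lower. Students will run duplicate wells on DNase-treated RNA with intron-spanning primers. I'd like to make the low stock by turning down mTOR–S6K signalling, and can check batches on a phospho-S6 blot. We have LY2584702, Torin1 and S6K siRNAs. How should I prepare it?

Genomic DNA is the usual classroom concern, but your DNase step and primers cover it. Think instead about approving a batch by one readout when you need it for another. Treatments aimed at the same pathway can look alike on a convenient marker and still differ widely in their other effects.

Choose by the blot, and LY2584702 would look excellent, yet your students might get two stocks they can't tell apart. A 20% reduction, for instance, is just 0.32 cycles, easily lost in beginners' pipetting.

Phospho-S6 doesn't track cytokine expression in these cells, and nobody knows why. The S6K inhibitor suppresses the band while only slightly lowering IL1A and IL1B. Silencing either S6K alone lowers cytokines and hardly touches the band.

Make the low stock with combined S6K1/2 knockdown, or with Torin1, starting at 25 nM and refreshing every two days. Prepare the high stock from the same induction with the matching control treatment. Before aliquoting, measure both transcripts yourself, and accept the pair only if the gap comfortably exceeds the scatter you expect between student wells.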